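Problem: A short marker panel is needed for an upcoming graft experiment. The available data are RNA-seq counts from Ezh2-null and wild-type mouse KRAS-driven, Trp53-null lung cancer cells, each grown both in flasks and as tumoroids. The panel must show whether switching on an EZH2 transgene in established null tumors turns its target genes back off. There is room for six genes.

Solution: Choose markers from the tumoroid contrast alone. Flask or pooled results may nominate Hox genes, which rise in null monolayers but keep promoter H3K27me3 in tumoroids and stay silent there and in tumors. Genes that are already off cannot report repression, so a working transgene would look inactive.

Select lineage genes, such as Foxp2, that rise (log fold change above 0.5, FDR below 0.05). Confirm that they lose at least half their H3K27me3 in tumoroids. Because evidence is limited to one model, verify their increase in sorted null tumor cells first.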